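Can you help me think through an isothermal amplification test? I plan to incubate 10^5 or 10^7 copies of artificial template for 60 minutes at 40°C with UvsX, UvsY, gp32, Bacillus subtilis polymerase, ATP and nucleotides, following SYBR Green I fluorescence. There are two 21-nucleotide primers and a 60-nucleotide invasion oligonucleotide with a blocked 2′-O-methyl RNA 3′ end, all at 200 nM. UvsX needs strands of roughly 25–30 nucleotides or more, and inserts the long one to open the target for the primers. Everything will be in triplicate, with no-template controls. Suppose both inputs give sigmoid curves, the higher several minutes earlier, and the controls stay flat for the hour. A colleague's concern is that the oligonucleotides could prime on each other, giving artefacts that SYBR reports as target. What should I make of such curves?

If these curves turned out to be misleading, what could my controls have missed? Oligonucleotides priming on each other would do so without template, so that artefact should appear in the no-template wells. To explain the positives it would have to be fast, yet absent from every control for an hour. The chemistry also works against it: the 21-nucleotide primers are too short to load UvsX efficiently, while the invasion oligonucleotide cannot be extended and its 2′-O-methyl end is a poor template.

The controls can't see a side product that needs template to get started. However, with a defined artificial template and no complex background DNA, I see little to seed one, and it would have to outgrow the intended amplicon despite the same requirement for invasion. I think that is unlikely. Nor could SYBR binding to the input DNA produce a delayed sigmoid rise. A hundredfold difference is about 6.6 doublings, so a lead of several minutes fits doubling roughly once a minute.

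I would read these curves as real, template-dependent amplification of the target, with no detectable primer artefact within 60 minutes. A melt curve or gel could confirm product identity, but nothing here supports your colleague's explanation.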